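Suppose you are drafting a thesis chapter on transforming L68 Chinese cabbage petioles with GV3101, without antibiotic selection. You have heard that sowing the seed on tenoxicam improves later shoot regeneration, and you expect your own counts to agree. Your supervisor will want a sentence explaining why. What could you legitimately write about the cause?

You can state the timing firmly. Germination on 50 µM tenoxicam gives about 40% more shoots, a partial recovery, while dosing during co-cultivation or shoot induction gives no gain. The cause is unsettled. It might dampen defences before bacteria arrive, or it or its solvent might improve regeneration generally. So germinate on tenoxicam or solvent, then inoculate or mock-inoculate each group with identical co-cultivation. A gain only with bacteria points to protection, and similar gains point to a general effect. Offer both explanations until then, and count independent transgenic shoots before claiming better transformation.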